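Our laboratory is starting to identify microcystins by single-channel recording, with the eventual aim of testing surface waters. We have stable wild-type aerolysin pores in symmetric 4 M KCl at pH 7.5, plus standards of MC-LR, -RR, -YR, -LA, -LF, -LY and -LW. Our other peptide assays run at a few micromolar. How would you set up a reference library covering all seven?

Load only tens of nanomolar, and record the entire library at 160 mV. Aerolysin takes up microcystins efficiently and is slow to let them go. Your usual loading is likely to create two-tier blockades that often do not end, spoiling the signal used for identification.

1. Add each standard separately to cis. Use 25 nM or less for MC-LY and MC-LW, and 50 nM for the other five.
2. Keep the voltage fixed. Although 100 mV separates MC-LR, -RR and -YR best, MC-LF, -LY and -LW then stay too long to give enough events.
3. Examine the current before topping up a quiet chamber, because an occupied pore also yields few counts. Dilute if events step or stick. Clean events arriving less than once a second just need more time.
4. Collect more than 500 events per congener using three or more pores, accepting durations up to 10 seconds.
5. Fit Gaussians to the percentage drop from open current. Expect peaks around 40–60%, with two populations for MC-RR.

The overload boundaries are poorly mapped, so run a dilution series before exceeding these concentrations.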